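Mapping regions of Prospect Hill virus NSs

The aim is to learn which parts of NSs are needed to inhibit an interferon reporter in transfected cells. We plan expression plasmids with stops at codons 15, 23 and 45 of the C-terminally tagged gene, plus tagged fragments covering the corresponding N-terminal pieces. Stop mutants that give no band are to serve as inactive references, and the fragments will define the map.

1. Assay every stop allele as built, with downstream sequence present and no fusion to its peptide. Blots and fragments can both miss activity: plasmid-borne Puumala NSs stopped at codon 21 inhibits fully without a tagged band, while its tagged 20-residue fragment is inactive. The tag might disable the peptide, or the activity might require downstream sequence.

2. Add a matched codon 2 stop, so that the reference makes no product. Blot it for shorter proteins, since translation can begin at later starts.

3. Run the whole series with that reference, wild type and empty vector, and repeat independently. This will show whether Prospect Hill NSs shares the Puumala behaviour.

4. Score each position separately. In Puumala NSs, moving the stop from codon 21 to codon 14 loses the inhibition.

5. Give each tagged fragment an otherwise identical untagged partner to reveal any effect of the tag. An inactive fragment does not cancel an active stop allele.

6. Draw the map from the activity comparison. Enter alleles that outperform the codon 2 reference as active truncations, and mark as null only those that match it.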